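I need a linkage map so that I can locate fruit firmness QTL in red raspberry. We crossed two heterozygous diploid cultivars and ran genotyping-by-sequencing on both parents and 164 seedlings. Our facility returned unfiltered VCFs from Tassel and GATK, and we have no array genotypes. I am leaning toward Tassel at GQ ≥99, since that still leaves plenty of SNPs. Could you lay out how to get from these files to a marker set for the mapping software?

Settle the caller and cutoff first, because a long SNP list may contain many sites that do not segregate at all. A caller that overcalls heterozygotes turns monomorphic sites into rare-allele SNPs, even at GQ ≥99. It can produce tens of times more of these than another caller while looking equally accurate at shared, segregating markers. Work through each complete VCF separately.

1. Remove unrelated or poorly sequenced seedlings, repeats, and sites fixed for the alternative allele. Apply a GQ cutoff, then keep sites called in at least about 80% of plants.

2. For the n plants called at each site, calculate observed heterozygosity, Ho = heterozygotes/n, and minor allele frequency, MAF = minor allele copies/(2n).

3. Infer the cross from those values, since the cultivars' own calls may be wrong or missing.
   - Ho below 0.2 means AA×AA. Every call carrying the minor allele is an error. Watch this count most closely.
   - Ho of 0.2–0.8 with MAF ≤0.37 means AA×Aa. Count minor-allele homozygotes and inconsistent parents.
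   - Ho of 0.2–0.8 with MAF >0.37 means Aa×Aa. Count homozygous parents.
   - Ho above 0.8 means AA×aa. Count homozygous seedlings and heterozygous parents.

4. Repeat over several cutoffs, because GQ scales differ between callers. Define yield as the calls in the two middle, mappable classes. Plot monomorphic errors and mappable errors separately against yield, and AA×aa errors against that class's calls. Choose by errors at matched yield.

5. Export sites with Ho around 0.4–0.6 and consistent parents. This removes most spurious SNPs whichever caller you choose.

Before the QTL scan, confirm that Ho clustered near 0, 0.5 and 1 ahead of that last filter, that mappable MAF peaks near 0.25 and 0.5, and that linkage groups match raspberry's seven chromosomes. False heterozygotes in seedlings at mappable sites will escape these counts, because heterozygotes are legitimate there.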